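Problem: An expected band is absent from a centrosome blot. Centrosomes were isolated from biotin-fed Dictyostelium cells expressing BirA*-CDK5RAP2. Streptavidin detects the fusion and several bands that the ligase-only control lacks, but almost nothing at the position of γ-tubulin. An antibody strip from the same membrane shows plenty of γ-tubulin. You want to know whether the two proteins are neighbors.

Likely cause: Dictyostelium γ-tubulin accepts biotin poorly, which can outweigh its closeness to the ligase. The evidence is qualitative, so check it in your strain.

Remedy: Move BirA* onto γ-tubulin, confirm centrosomal localization, and repeat the blot with aligned antibody strips and the control. Expect a faint fusion, little or no labeling of endogenous γ-tubulin, and a strong CDK5RAP2 band. That combination supports proximity and points to a poor substrate. Strong, specific labeling in one direction is sufficient support, whereas two negative results leave the question open.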